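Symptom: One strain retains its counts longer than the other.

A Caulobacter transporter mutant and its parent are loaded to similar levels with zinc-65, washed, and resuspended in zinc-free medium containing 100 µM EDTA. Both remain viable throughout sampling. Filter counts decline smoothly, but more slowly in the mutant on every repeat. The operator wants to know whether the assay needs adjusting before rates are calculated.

No adjustment is needed. Misleadingly slow release can arise when an unlabeled metal chase nears a strain's inhibitory concentration, overloading the cells and diluting their tracer. Here the medium supplies a chelator and no zinc, so the chase cannot load either strain with metal. Fit C(t) = C0 × exp(−kt) as usual, confirm that C0 matches the measured load, and calculate the initial rate as k × C0. Compare k and the fraction retained across replicates, and report that the mutant releases zinc more slowly under these conditions.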